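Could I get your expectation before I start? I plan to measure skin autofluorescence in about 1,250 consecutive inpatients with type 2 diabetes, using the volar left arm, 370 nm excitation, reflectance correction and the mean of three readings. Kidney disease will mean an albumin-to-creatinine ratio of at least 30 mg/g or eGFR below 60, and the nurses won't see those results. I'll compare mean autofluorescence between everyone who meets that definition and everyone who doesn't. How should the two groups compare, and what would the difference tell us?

Skin autofluorescence partly reflects advanced glycation products in long-lived collagen. These accumulate with the same glycaemic and oxidative exposure that damages kidneys, and reduced filtration adds to the burden by slowing clearance of their precursors. Both mechanisms point towards higher readings with kidney disease.

If your result proved misleading despite good measurements, I would look first at who ended up in each group. Reflectance correction and repeat readings cannot reveal that the kidney group is older, has had diabetes longer or is more hypertensive. Autofluorescence rises by roughly 0.02 to 0.025 arbitrary units per year, so a plausible age gap of three to six years would contribute about 0.1 units. I would roughly expect a total difference of 0.2 to 0.4 units, which would need an age gap of a decade or more to be explained by age alone. Duration and blood pressure may explain some more, but they overlap with age, and duration partly represents the very exposure you are measuring. These imbalances will probably enlarge the difference without accounting for all of it.

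I would look next at classification during admission. Infection, marked hyperglycaemia or dehydration can temporarily raise albumin excretion or lower eGFR, putting some people without chronic disease in the kidney group. Because skin collagen changes slowly, this should mostly dilute the contrast, and most patients would need to be misclassified to erase it.

Expect mean autofluorescence to be higher in the kidney disease group, by roughly 10% or a little more, which should be readily detectable in 1,250 patients despite considerable individual overlap. That would show that kidney disease is associated with a greater burden of skin fluorophores, consistent with more glycation. Adjusting for age, duration, blood pressure and HbA1c will probably leave a smaller positive difference. The comparison won't establish whether glycation caused the kidney damage or followed it.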